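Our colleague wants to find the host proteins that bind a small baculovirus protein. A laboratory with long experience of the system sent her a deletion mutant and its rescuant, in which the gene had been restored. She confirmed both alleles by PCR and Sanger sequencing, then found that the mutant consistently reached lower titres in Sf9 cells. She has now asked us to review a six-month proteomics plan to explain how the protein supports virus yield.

Sequence the whole genomes of the two stocks she titred before starting any proteomics. Her plan assumes that the deletion causes the low yield, which follows from this comparison only if the viruses match elsewhere. Even a pair from an experienced laboratory can have the correct target alleles and differ by a dozen or more protein-altering mutations. Plaque picking fixes variants, passage adds others, and tubes get swapped. Her PCR covered one locus, and each repeat titration carried any hidden differences along with it.

She should proceed in this order.

1. Prepare DNA from the working stocks with as little extra passage as possible, and sequence the parent too if she can get it.
2. Align all reads to one reference. Look for substitutions, indels, large deletions and foreign DNA, confirm the deletion's endpoints, and list unresolved regions such as repeats.
3. Give each variant a coding effect and a frequency, which is supporting reads divided by total reads at that position. Intermediate values suggest a mixed stock.
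4. Compare the two lists. Outside the repair, a true rescuant should carry essentially all the mutant's near-fixed variants. Many variants unique to each would cast doubt on its descent. Shared variants cannot alone explain the yield gap, but unshared ones might.
5. If only the deletion separates them, attribute the gap to it, and consider effects on overlapping or neighbouring genes before committing to this protein. A sequenced parent that matches would also serve as the control.
6. Otherwise, rebuild both viruses from one clone and resequence them, or test whether independent deletion mutants yield poorly while several intact strains yield normally.

How often pairs are mismatched is not known, and many stray mutations have no detectable effect, so her idea may well survive. For now, the proposal should give the measured titre difference and say that only the target was verified and other mutations have not been excluded.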